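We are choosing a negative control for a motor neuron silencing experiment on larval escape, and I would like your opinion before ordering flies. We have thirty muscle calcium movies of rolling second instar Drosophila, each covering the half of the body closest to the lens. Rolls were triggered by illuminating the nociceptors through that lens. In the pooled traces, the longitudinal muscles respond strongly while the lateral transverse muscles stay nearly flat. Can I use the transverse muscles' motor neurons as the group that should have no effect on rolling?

Hold the order until you have seen those muscles in the other half of the cycle. Larvae roll toward the side receiving nociceptive input, so your trigger probably placed contraction in front of the lens in some four fifths of the movies. Activity confined to the opposite phase would be diluted in the pooled trace. Transverse muscles can look silent on the way into the bend yet may brighten near the stretched side, so your control could disrupt part of the movement.

First, sort all thirty movies by whether the facing muscles enter or leave the bend. Rotation direction will not tell you this. Expect only five or so relaxing views, although the proportion may vary between preparations.

Next, track transverse muscle length and ΔF/F in that subset alone, looking for brightening together with shortening. The evidence for their activity is limited, so this check matters. For more examples, activate the downstream Goro command neurons, which can yield both views, or record roughly six rolls per extra relaxing view.

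Choose as your candidate control a group whose activity goes undetected in both phases.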